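To find out how many bacteria outlast ampicillin, we usually spread them on rich agar. But survivors from fast-growing cultures in minimal medium often make no colony, although they revive in their own liquid medium. Perhaps injured walls make the transfer lethal.

Add a requirement to a test, and you lose the true cases that can't meet it.

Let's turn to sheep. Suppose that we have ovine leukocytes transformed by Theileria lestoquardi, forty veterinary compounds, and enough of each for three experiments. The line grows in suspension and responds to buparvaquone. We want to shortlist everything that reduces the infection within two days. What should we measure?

If you said viability, you have added a requirement, and your shortlist may shrink accordingly. The surviving bacterium had to grow on agar, and our effective compound now has to stall a sheep cell.

With the cattle species of Theileria, a compound can lower load about as well as buparvaquone while the host carries on dividing for days. In sheep cells that is only a suspicion, but calling a compound inactive still takes a parasite measurement. Start all forty at 10 µM for 48 hours, beside vehicle and buparvaquone. Using DAPI and a parasite marker checked in this species, count parasite nuclei in at least 50 cells per condition each time. Plot parasite reduction against host count, which should expose any uncoupling, and shortlist on parasite reduction alone.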